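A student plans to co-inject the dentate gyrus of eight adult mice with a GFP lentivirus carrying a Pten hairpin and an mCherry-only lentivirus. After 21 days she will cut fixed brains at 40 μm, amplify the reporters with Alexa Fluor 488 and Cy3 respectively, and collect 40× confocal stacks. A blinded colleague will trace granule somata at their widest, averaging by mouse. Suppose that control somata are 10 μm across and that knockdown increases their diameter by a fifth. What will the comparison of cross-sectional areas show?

We can follow a soma from infection to its traced outline. It may receive either virus or both. A doubly infected cell carries the hairpin, so we count all green cells as knockdown and red-only cells as controls. The reporters fill the soma, and fixation then shrinks both populations in the same tissue, largely preserving their ratio. Sectioning clips some cells, but 40 μm leaves plenty of whole 10 to 12 μm somata, and the stacks let us find their widest planes.

Next, fluorescence becomes an edge. Could a brighter label or higher gain make green cells look larger? To produce the whole difference, it would have to move the boundary outward by 1 μm all round. With reasonably exposed 40× confocal images, we would expect a mismatch between channels of roughly 0.1 to 0.2 μm. That could shift the area ratio by several percent, but would neither create nor erase this effect. Doubly labeled cells traced in both channels offer an easy check.

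Finally, the outline becomes an area, which scales with diameter squared. We expect about 79 μm² for controls and 113 μm² for the 12 μm knockdown somata. The green neurons should be about 44% larger in cross-sectional area.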